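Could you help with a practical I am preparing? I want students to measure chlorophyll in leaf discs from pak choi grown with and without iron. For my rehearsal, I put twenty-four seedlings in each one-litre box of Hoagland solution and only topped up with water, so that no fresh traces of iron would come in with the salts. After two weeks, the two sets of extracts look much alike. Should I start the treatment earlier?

Try giving each seedling much more solution first. In Arabidopsis, part of the yellowing seems to come from manganese and zinc taken in by the machinery that roots switch on to find iron. Your seedlings have about 40 ml each, never replenished, so waiting longer may just run those metals down further. Pak choi acquires iron in a similar way, but you will need to test whether the effect carries over.

1. Prepare replicate boxes at 400, 100 and 40 ml per seedling, each with an equally stocked box containing iron. A seedling's metal allowance is the concentration multiplied by that volume.
2. Use the complete recipe apart from iron, including the usual manganese, zinc and sulphate.
3. Replace the solution in all boxes on the same days.
4. Extract discs from newly formed leaves in pure acetone in the dark. Calculate chlorophyll in µg/ml as 7.05 × A661.6 + 18.09 × A644.8, then multiply by extract volume and divide by disc area.

Give the class whichever density separates the treatments most clearly.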